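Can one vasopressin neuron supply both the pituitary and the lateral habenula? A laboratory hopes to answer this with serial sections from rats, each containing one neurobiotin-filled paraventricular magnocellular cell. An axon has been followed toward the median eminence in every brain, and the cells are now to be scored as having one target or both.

The usual approach inspects only that axon's branches, which misses projections arising independently. Tracer spreads from the soma into any attached process, and limited evidence indicates that several can be axon-like. A cell's targets are therefore the combined targets of all those processes. It follows that you must trace every somatic and proximal dendritic outgrowth fully before classifying it, counting independent axons, collaterals and uncertain beaded processes separately. Label can vanish within the stria medullaris, so inspect the habenula anyway and call interrupted connections inferred. Because filling is incomplete, the number of cells with both targets is a minimum.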